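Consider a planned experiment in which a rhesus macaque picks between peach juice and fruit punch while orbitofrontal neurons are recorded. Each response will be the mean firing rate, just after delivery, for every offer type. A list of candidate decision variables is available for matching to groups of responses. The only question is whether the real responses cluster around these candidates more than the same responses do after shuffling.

Taking peak adjusted mutual information (AMI) is customary, but questionable for counting variables: in these recordings it selects about half regression's number, and the truth is unknown.

Assume each response is a scaled variable plus baseline and noise. Centring and normalising then gathers responses around variable directions, so cluster labels agree with nearest-variable labels, raising AMI. Shuffling within pool and trial type destroys that structure. No step requires the number of variables.

Therefore search real and repeatedly shuffled data identically, excluding two-cluster solutions after mirroring, and conclude that responses cluster if the real peak clearly exceeds the shuffled peaks.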